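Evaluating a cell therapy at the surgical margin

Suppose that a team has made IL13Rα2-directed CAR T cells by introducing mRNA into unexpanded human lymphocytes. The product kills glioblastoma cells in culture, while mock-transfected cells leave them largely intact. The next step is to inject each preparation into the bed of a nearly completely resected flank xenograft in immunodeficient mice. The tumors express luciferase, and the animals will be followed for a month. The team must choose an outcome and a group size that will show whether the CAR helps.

The primary outcome should be tumor burden during days 2–8. Counting remissions at one month seems natural, but unexpanded mock cells can eliminate these small remnants within about three weeks. Plan on about 85–90% control remission, which leaves almost nothing for a CAR to improve. The effects are easier to distinguish early, because control regression tends to begin around day 8, as CAR expression fades.

Take a postoperative image, apply a preset cutoff for residual tumor, and repeat imaging every second day. Subtract each animal's baseline log bioluminescence from its later values, and compare these changes with those for same-donor mock cells. For a difference Δ and a standard deviation of change σ, allow 16(σ/Δ)² + 1 animals per group. Include saline and irrelevant-CAR groups, and credit the CAR only if it outpaces both cellular controls.

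Expansion for about five days is worth considering, since it tends to lessen both background remission and graft-versus-host disease.

These planning values come from sparse evidence in one model, and the timing applies to two doses of expanded cells. Measure σ, CAR persistence and the onset of mock regression in a pilot for each donor, then prespecify the window.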